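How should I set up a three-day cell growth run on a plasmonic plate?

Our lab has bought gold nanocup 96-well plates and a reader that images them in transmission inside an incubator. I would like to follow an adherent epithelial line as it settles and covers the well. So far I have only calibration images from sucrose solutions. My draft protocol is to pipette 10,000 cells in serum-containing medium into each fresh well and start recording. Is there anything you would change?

I would change both the surface and the cell number. The sensor only detects material very close to the gold, so loosely attached cells contribute little, and serum proteins alone may not anchor them well. Positively charged polyethyleneimine (PEI) draws them down and helps them spread. For Caco-2, expect better attachment and more signal from PEI than from bare gold, poly-L-lysine or collagen IV.

Give every well, blanks included, 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Wash twice with sterile water, because free PEI is toxic. Equilibrate in warm medium and record a cell-free baseline, then replace the medium with 100 µL containing 20,000 cells. That number should give a stable signal, whereas 10,000 tends to give a sparse one. Image every 15 minutes for 72 hours, using your most sucrose-responsive colour channel and subtracting the mean cell-free background.

These settings come from one line on one platform, and results elsewhere are mixed. First compare coatings against bare gold, and titrate PEI and cell number with your own cells.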